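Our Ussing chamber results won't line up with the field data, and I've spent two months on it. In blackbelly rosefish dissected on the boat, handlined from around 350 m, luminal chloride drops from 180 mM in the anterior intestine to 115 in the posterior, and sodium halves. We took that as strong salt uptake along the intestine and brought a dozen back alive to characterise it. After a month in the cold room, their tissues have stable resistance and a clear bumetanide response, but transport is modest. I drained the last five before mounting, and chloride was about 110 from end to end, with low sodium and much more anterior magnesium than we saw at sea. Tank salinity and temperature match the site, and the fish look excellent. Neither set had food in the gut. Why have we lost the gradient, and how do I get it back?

The field gradient was most likely created by capture, and your tank fish are showing the normal state. Hauling fish from 350 m probably pushes seawater into the gut, even without a swim bladder, and it reaches the anterior intestine first. With seawater chloride near 550 mM, about one part in six would raise 110 to 180, while also raising sodium and diluting magnesium. That fits your anterior differences and explains why posterior chloride barely changed.

I wouldn't try to get it back. Stable resistance and a clear bumetanide response suggest healthy tissue. Flat chloride is also compatible with substantial uptake, because water follows the salt, and the high magnesium suggests that water is being absorbed.

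First, plot each field fish's anterior sodium and magnesium against chloride. They should lie near a mixing line between tank fish fluid and seawater. For a direct test, if your approvals allow, give a few anaesthetised fish roughly 2 to 5 ml/kg of seawater by stomach tube and sample after a delay matching your time from hooking to dissection, alongside sham controls. Reduced transport in captivity or a true effect of pressure is less likely, but if mixing doesn't fit, start by mounting freshly caught tissue.

Your two months of chamber data are probably sound. Report them with the tank fluid as your resting baseline and the boat samples as post-capture values, and base any realistic mucosal saline on the tank fluid.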